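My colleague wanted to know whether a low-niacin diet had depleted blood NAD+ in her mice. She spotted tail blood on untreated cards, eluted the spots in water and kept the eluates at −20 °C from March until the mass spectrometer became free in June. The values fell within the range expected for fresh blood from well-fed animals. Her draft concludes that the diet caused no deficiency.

These samples cannot support that conclusion. Although NAD+ declines on cards, it can roughly double in frozen water eluates, probably through surviving enzymes, so depleted animals could look normal. The increase is too variable to correct afterwards. She should sample again, either using guanidinium-coated cards or adding two volumes of acetonitrile to each eluate before it enters the freezer. The size of the effect in mice is uncertain, so she should also measure aliquots fresh and after three months, accepting the storage only if they remain within 85–115% of their fresh values.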